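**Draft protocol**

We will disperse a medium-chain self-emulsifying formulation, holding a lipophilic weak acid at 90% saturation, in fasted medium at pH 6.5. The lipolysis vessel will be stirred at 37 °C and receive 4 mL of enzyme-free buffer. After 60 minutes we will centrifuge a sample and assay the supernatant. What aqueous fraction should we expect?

**Comments**

A lone endpoint can conceal an early change, as when a weak T cell receptor catches up with a strong one overnight. But there must be a trigger, followed by recovery. In these formulations the trigger is digestion, which can briefly drive drug into dense oil and precipitate within minutes. This vessel receives no enzyme, so that dip cannot occur and the endpoint will serve. Expect most of the drug to count as aqueous, because fine droplets remain in the supernatant.

1. Sample at 60 minutes as planned.
2. Centrifuge at 9,800 g and 37 °C for 15 minutes.
3. Report the supernatant concentration as a percentage of the uncentrifuged total.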